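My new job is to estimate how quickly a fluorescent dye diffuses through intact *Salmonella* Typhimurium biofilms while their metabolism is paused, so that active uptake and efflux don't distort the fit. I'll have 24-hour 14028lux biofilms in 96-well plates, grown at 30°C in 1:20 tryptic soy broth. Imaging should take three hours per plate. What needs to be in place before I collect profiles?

Biofilms like these only go fully dark after about 2 hours in 6% (w/v) sodium azide. With a preservative dose, I'd be fitting diffusion coefficients to active biofilms.

I'll first compare 0.5–10% azide with azide-free medium, following luminescence every 15 minutes as my proxy for metabolism, and take the mildest exposure that suppresses it completely. The dye solution needs that same azide concentration, or adding it could lift the arrest. At 6%, the signal stays low for at least 4 more hours without biomass loss, which covers my imaging. The waste is highly toxic and must never meet acid or enter a drain.

Washout wells and viable counts will tell me about recovery and survival. I also need 5.4% sodium chloride wells, because 6% azide brings 0.92 M salt, which may account for some of the darkness. Unchanged biomass doesn't guarantee unchanged permeability, so I'll record dye profiles there too.

If salt leaves light and dye movement alone, I'll fit the profiles collected in azide. If it shifts either, I'll pause the cells by a low-salt method.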